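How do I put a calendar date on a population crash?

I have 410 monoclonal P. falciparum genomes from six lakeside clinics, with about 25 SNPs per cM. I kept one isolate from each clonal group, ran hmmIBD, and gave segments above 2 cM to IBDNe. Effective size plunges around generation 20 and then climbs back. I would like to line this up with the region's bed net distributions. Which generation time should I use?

Hold off on dating it, because that shape can appear without any crash. Part of it can come from segments whose common ancestor lived less than 1.5 generations ago, meaning those shared by immediate relatives. Your clone filter left the siblings in.

It is tempting to blame bad calls near 2.5 cM, since mean length is 50/g cM at g generations. But very young segments can distort the curve far from their own age, even when called perfectly. I would proceed as follows.

1. Stay with hmmIBD. At your marker density, other callers tend to miss short segments, causing oscillations and inflated older sizes. If you must switch, grid-search the marker-density thresholds in simulations for low, balanced false positive and false negative rates.

2. Leave the cutoff at 2 cM. Using 4 cM keeps the relatives' long segments and either widens intervals or pulls older estimates down.

3. Simulate a smooth history with 410 genomes and your recombination rate and SNP density, saving the genealogies. Find true segments younger than 1.5 generations and drop calls overlapping them in the same genome pair.

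4. Run IBDNe on true and called segments, each before and after removal. Expect a much smaller dip afterward. The change in the true set isolates relatives, while differences between true and called sets reveal calling error.

5. Your real segments have no known ages, so divide each pair's total shared length by map length. Siblings often score 0.25 to 0.5. Remove one member of pairs above, say, 0.5, 0.35 and 0.2, rerunning each time. Calibrate this unvalidated proxy in your simulations, since heavy pruning can inflate recent estimates.

6. Report the broad trend, noting that relatives may contribute to the dip. A real crash remains possible, but dating it or claiming recovery takes independent evidence.

This partial explanation rests on limited simulations without genotyping error or explicit life-cycle inbreeding. Other labs have had mixed results, so check it for your population with steps 3 and 4.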